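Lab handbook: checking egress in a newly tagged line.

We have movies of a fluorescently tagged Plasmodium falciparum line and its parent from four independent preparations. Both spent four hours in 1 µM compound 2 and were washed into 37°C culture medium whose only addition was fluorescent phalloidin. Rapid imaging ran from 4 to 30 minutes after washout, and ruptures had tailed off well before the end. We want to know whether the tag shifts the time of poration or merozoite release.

1. Score the existing movies from washout and compare the times directly. Timings become suspect when E64 is used to hold cells for scoring, since it can roughly double the time to vacuole rupture and poration and may hide differences between lines. This medium contained only added phalloidin, so no repeat or adjustment is needed.
2. Record phalloidin entry and host rupture for each cell. They normally fall seconds apart, so use rupture as the upper bound when entry is unresolved.
3. Enter cells already ruptured in the first frame as "at or before 4 minutes", because dropping them makes a fast line look slower.
4. Report the fraction that never ruptures, since timings alone would miss failed egress.
5. Calculate the tagged-minus-parent difference in median time for each preparation, because preparations are the independent replicates.
6. Confirm any odd morphology in schizonts never given a PKG inhibitor, to exclude an effect of the hold.
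7. If later work calls for E64, check its effect in a separate arm, since labs differ on the delay.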